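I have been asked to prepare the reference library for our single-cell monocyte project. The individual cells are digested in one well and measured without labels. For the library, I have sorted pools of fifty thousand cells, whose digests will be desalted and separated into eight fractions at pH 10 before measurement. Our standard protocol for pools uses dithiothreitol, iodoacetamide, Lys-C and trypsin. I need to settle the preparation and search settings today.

I should reduce and alkylate as usual, then search with fixed carbamidomethylation. Leaving out iodoacetamide makes sense when a tiny digest is acidified and injected straight from its well. There, extra handling is costly, dithiothreitol in the mix keeps cysteines reduced, and acid preserves them until measurement. Even that benefit varies between labs, so I would check it against wells without reductant before relying on it.

My pools are going through a separation at pH 10. Desalting will remove the reductant, and free thiols would readily reoxidize in the basic solvent. They need a permanent cap. I also have ample material and a clean-up that removes excess reagent, so there is little reason to economize on steps.

I will reduce, alkylate in the dark, quench, digest with both enzymes, desalt and fractionate. Afterward I will confirm that carbamidomethylated peptides are well represented. I will also record the cysteine chemistry with the library, because those entries would not directly match cells prepared without alkylation.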